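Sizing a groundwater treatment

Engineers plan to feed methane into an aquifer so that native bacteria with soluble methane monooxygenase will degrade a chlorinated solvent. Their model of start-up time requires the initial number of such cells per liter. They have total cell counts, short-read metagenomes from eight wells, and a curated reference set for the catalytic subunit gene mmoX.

Multiplying total cells by mmoX prevalence could overstate the starting population severalfold and promise too quick a start. Short reads from other proteins can match good references, and they matter most where true carriers are rare.

Base the input on mmoX, mmoY and mmoZ together. Establish their co-occurrence and copy numbers in reference genomes. For each, calculate hits per base per copy, then divide by the mean hits per base of several universal single-copy genes.

Require similar values within each well, matching source lineages, and the same pattern across wells. Two agreeing genes are insufficient. Where one exceeds the others beyond counting noise and single-copy scatter, raise the identity threshold and recount using lineages found for every subunit. Check the surplus reads against a general protein database too, since disagreement alone cannot distinguish false hits from gaps in a partner's references.

Multiply the reconciled fraction by total cells per liter. If differences persist, run the model with each estimate and plan provisionally around the lower, taxonomically credible ones. These numbers describe capacity, so degradation rates still need measuring.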